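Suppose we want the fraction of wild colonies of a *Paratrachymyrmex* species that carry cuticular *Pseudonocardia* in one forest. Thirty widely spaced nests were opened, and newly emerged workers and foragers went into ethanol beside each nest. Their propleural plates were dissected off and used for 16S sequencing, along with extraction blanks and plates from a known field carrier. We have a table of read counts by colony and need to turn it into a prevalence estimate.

Start from the routes by which a *Pseudonocardia* read can enter a library. The total is R = C + L + G + B, where C comes from the natural cuticular population, L from bacteria acquired in captivity, G from the gut, and B from background contamination. We want to know whether C exceeds zero.

Blanks estimate only B. For ants kept in a laboratory, an excess over the blanks could be L, because captive workers can gain bacteria that wild ones lack. For ants extracted whole, it could be G, because gut and cuticular forms share a 97% 16S cluster. In either case, R would not determine C.

These workers were preserved at the nest, so L = 0, and their dissected plates exclude the gut, so G drops out. That leaves R = C + B, and the ordinary reading holds.

Call a colony positive when its plates clearly exceed the blanks, using the known carrier to judge weak signals. The genus need not dominate the reads. With k positive colonies, report k/30 with a binomial confidence interval as the prevalence in this forest.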